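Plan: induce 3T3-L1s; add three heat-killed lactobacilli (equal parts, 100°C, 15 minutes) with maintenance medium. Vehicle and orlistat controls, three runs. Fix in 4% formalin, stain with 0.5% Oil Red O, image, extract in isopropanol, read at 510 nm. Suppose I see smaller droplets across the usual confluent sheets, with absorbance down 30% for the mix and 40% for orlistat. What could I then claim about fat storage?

Extracted Oil Red O measures retained dye per well, so reading it as fat storage assumes that treated and vehicle wells hold comparable numbers of cells and have comparable background staining.

Cell number is the first possible difference. If the bacterial preparation or orlistat killed cells, absorbance would fall even with unchanged storage in the survivors. To explain the result, however, roughly 30 to 40% of the lipid-bearing cells would have to disappear. Loss on that scale from a largely growth-arrested culture should leave gaps, debris or peeling patches. The sheets instead remain normally confluent, and the droplets within them are smaller, which is a change in the cells still present. A modest difference in number could shift the percentages, but is unlikely to account for the effect.

Background is the second difference, because only the mix wells contain bacterial particles, and any dye these retain will not cancel against vehicle. Lactobacilli contain little neutral lipid and most should wash away, so the contribution is probably small. It would also raise absorbance, understating the reduction. Dye adsorbed to plastic should be similar across wells and would likewise make the percentage drop slightly conservative. Finally, smaller droplets alone could mean the same fat divided more finely, but the lower extracted signal argues against that.

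The supported claim is that the heat-killed mixture reduced neutral lipid accumulation in differentiating 3T3-L1 cultures, with about 30% less Oil Red O staining than vehicle and visibly smaller droplets, compared with a 40% reduction for orlistat at the dose tested. Less fat stored per cell, on average, is the likeliest reading. The experiment does not identify the active strain, separate reduced maturation from altered lipid synthesis or breakdown, or establish an effect on body fat.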